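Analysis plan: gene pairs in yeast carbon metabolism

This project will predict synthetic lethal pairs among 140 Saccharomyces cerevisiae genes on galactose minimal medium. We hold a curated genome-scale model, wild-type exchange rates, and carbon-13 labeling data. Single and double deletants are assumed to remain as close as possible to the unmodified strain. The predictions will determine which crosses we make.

We will measure closeness in metabolite turnover, tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, where S is the stoichiometric matrix. Linear and quadratic MOMA use flux distances, which change whenever a reaction's coefficients are multiplied through. This can reverse viability calls, and discrepancies build up in double deletions. Turnover is unaffected.

Reversible reactions will be separated into nonnegative directions in the model and the fitted reference w. For each genotype, we will minimize Σₘ|tₘ(v) − tₘ(w)| over intracellular metabolites, cofactors included, with Sv = 0, bounds enforced, and deleted reactions closed. Binary direction variables will prevent simultaneous opposing flux if it appears. A pair qualifies when both singles produce biomass and the double does not.

We will verify that rescaling several reactions, with their bounds and reference fluxes adjusted inversely, preserves growth and distance. Calls that vary across tied optima or equally fitting references will be flagged.

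Because validation of this approach is limited, crosses will test its calls. We will also run growth-maximizing flux balance analysis, expecting both methods to miss most real interactions.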